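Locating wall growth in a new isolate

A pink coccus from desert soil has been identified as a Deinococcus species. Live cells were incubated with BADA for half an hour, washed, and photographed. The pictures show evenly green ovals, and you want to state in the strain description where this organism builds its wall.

A wall probe reports growth only where it gets incorporated. In live D. radiodurans, this treatment colors the periphery yet leaves growing septa essentially blank. Your isolate may differ, so test it before concluding that growth is peripheral.

Relabel, including 15 µM Nile Red for the closing 15 minutes, and examine the channels separately. Red partitions without green are septa that BADA missed. If you find them, compare stage-matched cells before and after one dye-free doubling, measuring the green wall and the original unlabeled wall. If the label is stable, lengthening identifies the regions that grow.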